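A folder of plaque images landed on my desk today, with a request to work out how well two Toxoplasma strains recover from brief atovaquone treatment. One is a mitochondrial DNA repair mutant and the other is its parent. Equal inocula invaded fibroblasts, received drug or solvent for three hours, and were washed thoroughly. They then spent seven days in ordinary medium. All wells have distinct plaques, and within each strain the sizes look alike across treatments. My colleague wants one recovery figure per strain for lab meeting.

This pairing of mutant and drug makes me check the exposure schedule first. When atovaquone stays on throughout, parasites with defective mitochondrial DNA repair can remain viable without producing plaques in a week. In that setting I would look for healthy vacuoles and hold the treated plates until around day 12.

These cultures, however, had the drug removed after three hours, and recovery is what my colleague asked about. The plaques also reached control size, so nothing points to lingering slow growth. Day 7 is a suitable endpoint.

I will count the images blind, including small plaques, and average the technical replicates. For each strain, recovery is 100 × plaques after the drug pulse / plaques after the solvent pulse. Using each strain's own control accounts for differences in plating efficiency. If the folder holds independent runs, I will calculate each separately and show the spread.

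The slide will read "Plaque recovery after three hours of atovaquone," so that everyone knows which property was measured. I can finish this from the existing images.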